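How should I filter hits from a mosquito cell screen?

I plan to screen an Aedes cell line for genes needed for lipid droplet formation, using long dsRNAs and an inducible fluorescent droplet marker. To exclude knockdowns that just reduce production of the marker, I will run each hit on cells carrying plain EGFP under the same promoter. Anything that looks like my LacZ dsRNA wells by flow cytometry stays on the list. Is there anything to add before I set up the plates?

Best answer: A control dsRNA with no intended target can still reduce reporter expression. When it does, a hit that matches it is just as far below untreated cells, and your filter keeps the artefact you wanted to remove. This happens in cultured Drosophila cells at about 100 nM dsRNA, with inducible EGFP scored as percent positive. Its frequency and size are unsettled, and you cannot assume mosquito cells are exempt.

Unless LacZ is already validated in this assay, start by deciding how much loss of expression you can tolerate. Then put four conditions on one plate: untreated cells, buffer alone, LacZ dsRNA and an unrelated dsRNA with no predicted off-targets in your species. Prepare both dsRNAs the same way, apply them at the screening dose and induce every well identically. Record percent positive and per-cell intensity in three independent runs.

The comparison that matters most is where each dsRNA sits relative to untreated cells.

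If both are well within your tolerance, keep LacZ and filter as planned.

If both are down by a similar amount, keep a dose-matched baseline and try less dsRNA. Review your handling if buffer alone also lowers the signal. Don't simply rescale to untreated cells, since you could lose real hits over a drop that any dsRNA would produce.

If only LacZ is down, that reagent is the problem. It might be silencing a host gene through a short sequence match, but this plate cannot establish that. Changing the control and retesting has been done in practice, although without a side-by-side demonstration that the bias goes away. Choose a replacement with no predicted 19-nucleotide matches to your mosquito transcripts, such as the unrelated dsRNA that just passed. Then rerun every retained hit against it in both the EGFP and droplet assays, and keep those that pass both.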